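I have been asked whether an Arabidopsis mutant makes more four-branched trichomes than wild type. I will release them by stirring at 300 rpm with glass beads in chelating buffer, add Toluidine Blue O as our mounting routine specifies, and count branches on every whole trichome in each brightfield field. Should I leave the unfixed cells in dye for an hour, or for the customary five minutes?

A short exposure of gently handled cells makes me pause, because a reagent that enters slowly can make its target seem scarce. With this dye, stirred trichomes mostly remain faint at five minutes, probably because they are intact, whereas vortexed ones are already pink-purple. If I were scoring pectin, I would need about an hour.

For that to distort my answer, though, colour would have to decide either what I record or which cells I include. It decides neither. A trichome's outline is plain in brightfield without any stain, and a pale cell has the same branches as a purple one.

Five minutes will do. I will mount the cells, accept that many look clear, and divide the four-branched count by all whole trichomes examined for each line.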